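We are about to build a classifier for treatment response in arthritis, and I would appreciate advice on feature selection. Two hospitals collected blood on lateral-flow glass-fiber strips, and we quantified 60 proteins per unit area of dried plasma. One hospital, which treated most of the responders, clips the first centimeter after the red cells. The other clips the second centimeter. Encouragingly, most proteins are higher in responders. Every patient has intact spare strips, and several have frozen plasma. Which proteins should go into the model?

Remeasure before selecting any, because your model could simply learn which hospital held the scissors. Recovery in the first 5 mm after the red cells can be close to twofold higher than in the remaining plasma, lifting proteins throughout your panel.

1. Section triplicate spares from two or more patients at 5 mm intervals and compare raw recovery per area. The pattern is only thinly documented, in healthy people, so also map strips from anemic patients.

2. Unless those profiles suggest other limits, extract one continuous piece from 5 to 20 mm beyond the red-cell boundary for everyone. This is the essential repair. Convert area to volume with a factor calibrated on the frozen plasma.

3. When a patient's replicates differ across the whole panel, scale each by their mean total protein divided by its own. Preserve unscaled results. Simply normalizing the old data across patients would also erase real differences in total protein.

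4. Keep targets with coefficients of variation below 20%, and examine their individual strip-to-plasma ratios for bias.

Then select features within cross-validation, and check that they predict response within each hospital.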